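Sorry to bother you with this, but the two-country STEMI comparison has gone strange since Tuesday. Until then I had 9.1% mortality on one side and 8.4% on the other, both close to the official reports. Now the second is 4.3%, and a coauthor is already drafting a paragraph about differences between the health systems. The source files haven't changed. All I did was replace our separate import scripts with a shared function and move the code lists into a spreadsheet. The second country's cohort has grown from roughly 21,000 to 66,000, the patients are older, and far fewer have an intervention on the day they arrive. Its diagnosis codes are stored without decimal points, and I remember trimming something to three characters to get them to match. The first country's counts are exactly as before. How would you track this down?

The trimming is almost certainly responsible. Cutting I21.0 through I21.3 to three characters gives I21, which also captures NSTEMI (I214). That would explain the tripled cohort, older patients and fewer same-day interventions.

To confirm it, tabulate the original, untrimmed codes for the roughly 45,000 added patients. I'd expect mostly I214 and I219. If not, compare the spreadsheet with the old code list and check that you still select only principal diagnoses.

Fix it by removing decimal points from both data and code lists, then matching on the full listed code as a prefix. Check that you recover Monday's exact patients in both countries, and keep that as an automatic test.

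Ask your coauthor today to hold that paragraph, as the 4.3% is very likely an artefact.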